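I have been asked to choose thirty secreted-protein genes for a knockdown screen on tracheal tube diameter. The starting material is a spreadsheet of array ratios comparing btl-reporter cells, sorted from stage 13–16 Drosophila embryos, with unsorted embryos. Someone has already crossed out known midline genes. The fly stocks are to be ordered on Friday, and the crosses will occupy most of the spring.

Before ranking anything, I need to know whose RNA this is. The sorter cannot recognise a tube, and btl also lights up endoderm, lateral ectoderm and amnioserosa. Crossing out midline genes touched none of those. I should budget for something like half the detected genes with known patterns belonging elsewhere, and knocking those down in trachea would waste months.

That estimate is thinly supported, so I will check our sheet. I will compare trachealess with single-minded and amnioserosa markers. If all rise about twofold, I have a mixture, although array compression and expression outside trachea prevent me from calculating purity. Next I will bin genes by log2 signal in steps of 0.5 and count their in situ annotations as tracheal, ubiquitous, elsewhere or absent, remembering that absent may mean a missed stain.

Above all, each gene needs a tracheal staining pattern before it earns a cross. I will rename the column "reporter-positive". Any repeat sort should use a narrower label, checked first by whole-embryo imaging and pilot qPCR.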